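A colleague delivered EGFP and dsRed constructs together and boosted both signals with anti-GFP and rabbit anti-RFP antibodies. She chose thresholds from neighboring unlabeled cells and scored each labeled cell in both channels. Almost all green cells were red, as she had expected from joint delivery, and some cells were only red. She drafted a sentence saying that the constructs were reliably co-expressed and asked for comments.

A green cell can acquire red staining because it contains dsRed or because the anti-RFP has bound its EGFP. Some rabbit antibodies do the latter, although support comes from a qualitative observation in culture and many are specific.

Nothing in the draft separates these possibilities. Both predict high overlap and both allow red-only cells. The unlabeled neighbors lack EGFP, so they cannot reveal binding to it.

The claim needs a sample expressing EGFP alone, processed with the complete antibody mixture and imaged at the original settings. She should examine its red channel from the faintest cells to the brightest. If signal appears, she should withhold the anti-RFP primary. Disappearance points to that reagent, while persistence points toward the secondaries, bleed-through or autofluorescence.

A cross-reacting primary should be replaced and the cells recounted, with thresholds that reject EGFP-only cells and retain cells in a dsRed-only sample. Native dsRed in material never exposed to anti-RFP is another option, though it can undercount dim cells. For now, the sentence should be withheld.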